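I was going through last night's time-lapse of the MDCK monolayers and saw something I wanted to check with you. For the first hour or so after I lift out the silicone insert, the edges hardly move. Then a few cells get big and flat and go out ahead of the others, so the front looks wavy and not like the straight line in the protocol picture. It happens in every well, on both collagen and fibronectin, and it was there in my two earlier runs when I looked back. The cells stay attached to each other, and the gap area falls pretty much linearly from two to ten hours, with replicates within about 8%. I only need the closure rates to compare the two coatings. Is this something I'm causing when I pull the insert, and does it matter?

You aren't causing it, and it doesn't matter for your comparison. This is normal MDCK behaviour. The sheet takes an hour or so to polarise and start moving into the new space, then some edge cells spread into large, flat leader cells and pull fingers of followers behind them. The straight line in the protocol is idealised or taken early on.

Damage from the insert would show in the first frame as torn or lifted edges, and would tend to vary between wells. You have intact sheets, the same pattern in three runs, linear closure and replicates within 8%, so keep lifting it the way you do.

You can get the rates from the movies you already have:

1. Keep measuring gap area, which averages out the waviness better than widths taken at a few points.
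2. Fit a straight line from two to ten hours for each well, using the same window for both coatings. This leaves out the lag and the slowing that can occur as the edges meet.
3. Divide the slope by the length of gap in the image, then by two, to get the average speed of each edge in µm per hour. Unlike percentage closure, this doesn't depend on the starting width.
4. Average the wells for each coating within a run, then compare coatings paired by run. If the two earlier runs used the same conditions, you already have three independent experiments. Plot each pair so readers can see whether the difference is consistent.

If you add runs, keep seeding density and time at confluence the same, since both affect how fast MDCK sheets move. For the methods, it's enough to say that rates were fitted over the linear phase, from two to ten hours after insert removal.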